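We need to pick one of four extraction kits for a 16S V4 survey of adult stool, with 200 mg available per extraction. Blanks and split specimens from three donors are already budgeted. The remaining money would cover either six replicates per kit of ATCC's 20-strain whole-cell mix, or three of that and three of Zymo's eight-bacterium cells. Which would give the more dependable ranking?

Best answer: Reagent contamination gets most of the attention in kit comparisons, but it is unlikely to dominate 200 mg of stool.

Your first design rests the whole decision on one benchmark. Repeating a benchmark tells you how consistently you miss it, but never whether the miss comes from the benchmark itself.

With the ATCC cells, it may. Bacillus, nominally about 6% of reads, can top 30% with kits that are sound on other material. This has no known explanation, and lots may vary. If yours behaves that way, six replicates could give you tight error bars around a league table driven mostly by one product's oddity, and the best kit for stool might come last.

Take the design with two suppliers. For each mock separately, compare genus shares with the label after allowing for 16S copy number, and regard about threefold as attainable. Count it against a kit if it fails both mocks while its rivals pass. If all four distort one mock severely in the same way and recover the other, publish both results but rank only on the recovered one. Don't average the two scores, because that lets the distortion back in.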